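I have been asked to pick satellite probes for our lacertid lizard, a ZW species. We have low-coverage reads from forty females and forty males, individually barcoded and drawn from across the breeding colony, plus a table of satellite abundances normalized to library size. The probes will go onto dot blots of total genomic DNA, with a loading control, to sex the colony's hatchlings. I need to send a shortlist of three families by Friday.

Can I just rank by female/male ratio? For distinguishing Z from W on chromosome spreads, I would reserve half the probes regardless of ratio, because autosomal copies can hide a W block and equal amounts can occupy different arms. But a dot blot measures the genome-wide total, just as the reads do. A block hidden in the ratio would be hidden on my membrane too. With forty animals per sex, I can also see individual variation directly. I'll rank by ratio and take the top three readily detectable families whose female and male values don't overlap.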